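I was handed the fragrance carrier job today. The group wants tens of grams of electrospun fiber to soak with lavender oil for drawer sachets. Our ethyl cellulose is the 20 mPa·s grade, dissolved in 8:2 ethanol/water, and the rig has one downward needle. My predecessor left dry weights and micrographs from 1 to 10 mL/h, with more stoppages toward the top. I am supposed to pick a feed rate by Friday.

My first impulse is to settle near 1 mL/h, but those records stop just where this kind of solution behaves worst. The 10 mPa·s grade at 20% can steady again at 100–150 mL/h, giving porous, unbeaded microfibers that are more regular than slow-spun ones. Pores should help hold oil, and a weak mat hardly matters inside a sachet.

That behavior is only established for one formulation, though, and my grade is more viscous. I need my own screen, and I must check that the pump won't stall.

I'll set up in the hood with the collector grounded, starting with 22 G, 15 kV, and 20 cm. I'll run 1, 10, 30, 60, 100, and 150 mL/h for ten minutes apiece, without quitting halfway. If the cone vanishes up the needle while the jet holds, that is encouraging.

Afterward I'll vacuum-dry, weigh, and take electron micrographs, including fibers cut under liquid nitrogen to see the pores. The quickest feed that repeatedly jets steadily and leaves separate, bead-free fibers wins. If no fast setting works, I'll order the lower grade.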